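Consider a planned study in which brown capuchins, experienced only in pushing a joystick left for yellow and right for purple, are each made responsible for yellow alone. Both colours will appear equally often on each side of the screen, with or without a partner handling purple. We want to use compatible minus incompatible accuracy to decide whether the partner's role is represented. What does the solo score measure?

Let g and n be the response rates to yellow and purple. Within either compatibility condition, accuracy is A = [g + (1 − n)]/2.

Capuchins without go/no-go training respond almost always, so g ≈ n ≈ 1. Both accuracies become one half, and their difference is necessarily zero. After training, they show an effect without a partner.

Results vary between labs, so calculate A, g and n for your animals. Expect both rates near 1. In that case, reward correct withholding until g clearly exceeds n, and repeat the solo test before interpreting the joint effect socially.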